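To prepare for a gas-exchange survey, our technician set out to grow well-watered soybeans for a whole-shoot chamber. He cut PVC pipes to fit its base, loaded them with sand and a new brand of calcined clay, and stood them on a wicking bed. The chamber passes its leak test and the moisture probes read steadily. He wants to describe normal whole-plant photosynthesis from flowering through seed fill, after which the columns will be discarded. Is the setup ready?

It is not ready, because his checks cover the equipment without showing that it grows normal plants. In wick-fed sand and clay, unlined PVC can give soybean a stunted shoot and a shallow root system. The chamber would measure such plants accurately, yet misrepresent healthy whole-plant photosynthesis.

He should repack each pipe with polyethylene tubing between wall and mix, keeping the bottom open to the wicking bed. This applies even to columns destined for disposal, and to any border plants. The effect is unexplained and has little support beyond one soybean system. If he prefers bare pipes, he should first test both versions, with replication, for shoot mass and depth of rooting.

The new brand is a separate risk. Certain calcined clay mixes deliver water reliably while leaves develop dead patches and plants die young. He should take a preliminary batch through to maturity in lined pipes and accept the brand only if they stay healthy. A seedling check could miss damage arriving during the very stages he wants to measure.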